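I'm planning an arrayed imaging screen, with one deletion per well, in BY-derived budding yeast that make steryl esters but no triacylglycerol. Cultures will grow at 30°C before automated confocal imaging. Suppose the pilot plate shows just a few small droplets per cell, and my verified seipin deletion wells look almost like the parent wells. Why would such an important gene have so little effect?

Grow the cultures at 37°C for 24 hours and repeat the pilot. In these cells, seipin loss can look mild at 30°C, whereas warming produces more droplets and a pronounced mixture of tiny and supersized ones in the mutant. The reason is only partly understood. Steryl ester's share of total lipid rises, which probably helps, but heat or the accompanying membrane changes may instead increase dependence on seipin. Check viability, put seipin deletion wells on every plate, and trust negatives only from plates where those wells are clearly abnormal.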